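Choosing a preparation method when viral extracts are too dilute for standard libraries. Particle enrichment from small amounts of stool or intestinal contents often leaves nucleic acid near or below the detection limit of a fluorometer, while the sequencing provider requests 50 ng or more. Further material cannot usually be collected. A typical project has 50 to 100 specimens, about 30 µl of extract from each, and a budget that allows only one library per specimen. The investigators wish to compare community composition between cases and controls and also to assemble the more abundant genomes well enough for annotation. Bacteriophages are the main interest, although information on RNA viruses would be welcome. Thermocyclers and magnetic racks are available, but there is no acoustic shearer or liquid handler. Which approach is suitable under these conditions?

Make low-input tagmentation libraries in house and submit a finished pool, since the 50 ng requirement normally applies to libraries the provider prepares. Nextera XT needs no shearer, specifies 1 ng and often works at around 100 pg.

1. Pilot a few expendable extracts, a blank and a mock containing ssDNA and dsDNA phages.
2. Reserve half of each extract at −80 °C. Take the rest through random-primed RT and second-strand synthesis, which brings in RNA viruses and some ssDNA that tagmentation would miss.
3. Clean up with 1.8× beads, elute in about 7 µl and tagment 5 µl.
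4. Amplify with unique dual indexes at one cycle number, usually 14 to 16, mixing cases and controls in every batch with a blank.
5. Clean up with 0.8× beads, pool by qPCR and sequence 5 to 10 million 150 bp read pairs each.

If pilot inserts are short, reduce the transposase. If ssDNA phages are central, an ssDNA-compatible ligation kit represents them better, though you would need to outsource shearing. Should the pilot fail, use SISPA throughout, accepting patchier assemblies. MDA is best kept for recovering genomes, because it heavily inflates small circular ones such as Microviridae. These can be just as dominant after SISPA run straight from tagged RT into PCR, possibly because ssDNA is easier to prime. This may not hold in every lab, so check with your mock before trusting the proportions.

Use one method for all specimens, since rescuing only the weak ones differently can create a false case-control difference.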